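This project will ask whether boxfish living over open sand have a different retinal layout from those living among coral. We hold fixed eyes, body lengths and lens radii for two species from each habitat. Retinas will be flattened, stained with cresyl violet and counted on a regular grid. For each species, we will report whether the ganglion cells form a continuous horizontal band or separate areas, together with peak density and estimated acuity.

Maps are commonly accepted when sampling error is small and peripheral densities look plausible, but neither test detects cells left unstained centrally. Thick vitreous can persist along the meridian, fragmenting a streak and reducing its apparent peak by half or more. We could then mistake a difficult dissection for a habitat difference.

Even staining will therefore determine inclusion. We will remove vitreous without scraping the retina, reinspect the centre and meridian, and chart remnants. Before counting, an observer will compare meridional and peripheral staining. Well-stained, scattered cells will count as low density, and pale regions as missing. Any retina that is pale over the probable streak or peak will be replaced from spares. Because the link to undercounting is partly inferred, we will check pale regions against our charts.

Accepted retinas will be sampled at about 200 sites, targeting a coefficient of error below 0.1, with peaks resampled at half spacing. Acuity in cycles/degree will be √D/(2a), for peak cells/mm² D, a = arctan(1/(2.55r)) in degrees, and lens radius r in millimetres. Separate areas must recur in accepted retinas to be reported.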